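How ruined must a sample be before it stops giving a signal? I've been reading that spiders shelved for years in 95% ethanol can still provide thousands of gene sequences from RNA. Drying probably slows breakdown, and software can assemble overlapping scraps.

Then there is the exon junction complex, a protein assembly locked onto spliced RNA. The detergent Empigen strips off looser partners, but this assembly holds, so capturing a subunit still captures RNA. Both times, the part being measured is tougher than I would have guessed.

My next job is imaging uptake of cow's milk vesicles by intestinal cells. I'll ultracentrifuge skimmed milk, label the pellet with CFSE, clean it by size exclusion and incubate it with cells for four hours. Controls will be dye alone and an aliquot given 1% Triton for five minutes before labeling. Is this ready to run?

I too am counting on rough handling to silence something. Triton is my shelf time or my Empigen, and any large, stainable particle is my surviving RNA. Milk also brings casein particles into the pellet. Survival helped those researchers, but it could make me dismiss real uptake as an artifact.

With tumor vesicles, this treatment can leave cellular fluorescence essentially unchanged while dye and medium controls stay low. Whether vesicles resist or aggregates glow is unresolved, and for milk it is only my suspicion.

So I need a pilot first. I'll compare treated and untreated eluates by counts, fluorescence and electron microscopy. Remaining bilayers would send me to larger lysis volumes and longer incubations, and fluorescent particles without bilayers to a density gradient. I'll call this control a blank only once its labeled particles are gone.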